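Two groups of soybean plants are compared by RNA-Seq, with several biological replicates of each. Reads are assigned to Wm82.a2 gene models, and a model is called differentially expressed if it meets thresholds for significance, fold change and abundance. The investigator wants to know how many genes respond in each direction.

Before interpreting totals, flag models matching nuclear or organellar rRNA, provisionally at 90% identity over 100 bases.

The reason starts with library composition. A library with rRNA read fraction f contains f/(1−f) rRNA reads per remaining read. Wm82.a2 distributes these among dozens of ribosomal DNA segments labeled as genes. If that ratio falls threefold between groups, each segment should fall roughly threefold after normalization to mRNA, which you can check. Being abundant and consistent, they pass ordinary filters, and one difference becomes dozens of hits in one direction. Therefore, tally them separately, then normalize and test without them.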